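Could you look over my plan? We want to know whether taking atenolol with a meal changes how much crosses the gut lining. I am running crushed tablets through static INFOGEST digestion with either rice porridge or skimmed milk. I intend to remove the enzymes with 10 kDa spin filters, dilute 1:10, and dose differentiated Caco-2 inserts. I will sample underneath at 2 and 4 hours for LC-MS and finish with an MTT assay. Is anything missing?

Change to 3 kDa filters and measure transepithelial electrical resistance (TEER). A 10 kDa membrane retains intact enzymes, but its filtrate can sharply lower TEER at 1:10 while MTT looks normal. Atenolol passes largely between cells, so that leak could masquerade as a meal effect. A 3 kDa filtrate generally preserves the barrier at this dilution.

1. Digest water alongside your meals and process it identically.
2. After the intestinal phase, centrifuge at 4,500 × g for 10 minutes at 4°C.
3. Spin the supernatant through a 3 kDa membrane at 4,000 × g for 60 minutes at 4°C. Assay atenolol before and after, since any drug bound to protein or micelles may stay behind.
4. Pass the filtrate through a 0.22 µm filter and store it at −80°C.
5. Dilute 1:10 in serum-free, phenol red-free DMEM. If DMEM interferes with your assay, recheck the barrier in whichever buffer replaces it.
6. Pilot each digest on washed monolayers for both 2 and 4 hours. Include medium-only inserts, because washing itself can disturb resistance. Read TEER immediately before and after exposure, then run MTT.
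7. Calculate normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before).
8. Proceed only where normalized TEER and viability both reach 80% of control.

If the water digest fails, suspect leftover digestive fluid components. If only a meal fails, suspect something released from it, or the drug itself. Dilute further in either case, and compare the meals at a dilution both tolerate. Should you need more signal, test 1:5 for each meal first, because tolerance at that strength depends on the food.

These dilutions rest on limited evidence about barrier health, without transport measurements, and results in other labs are mixed. Let your pilot decide whether they suit your cells.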